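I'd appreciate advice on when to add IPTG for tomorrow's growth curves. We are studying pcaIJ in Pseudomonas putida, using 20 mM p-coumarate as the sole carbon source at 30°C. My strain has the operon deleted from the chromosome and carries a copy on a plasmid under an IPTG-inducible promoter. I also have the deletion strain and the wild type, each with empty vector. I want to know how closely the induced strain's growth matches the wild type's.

Have IPTG in the medium from the beginning. Delaying induction is worth considering when the inducer drives CRISPRi against a gene required for the sole carbon source. In that setting, cells that escape strong repression during lag may dominate and soften the growth defect. Your inducer switches the required genes on, so there is no knockdown to escape. Withholding it would mostly prolong lag or leave growth dependent on promoter leak.

Grow all three strains on a permissive carbon source, wash them, and dilute to OD600 0.1 in the p-coumarate medium with your usual IPTG dose and plasmid selection. Give the empty-vector strains the same dose. Include blanks and a set of complemented wells without IPTG to reveal leaky expression.

Read every 15 minutes for at least 24 hours. Fit ln(blank-corrected OD) over the exponential region and report lag separately. The empty-vector deletion should show little or no growth. If complementation is only partial, try a range of IPTG concentrations, all added at inoculation.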